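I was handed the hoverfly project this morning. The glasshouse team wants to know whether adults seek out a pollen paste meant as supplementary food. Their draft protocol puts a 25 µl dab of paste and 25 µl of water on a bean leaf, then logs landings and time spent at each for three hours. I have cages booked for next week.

Would a dab with no food in it also win? Drosophila can favour plain agar heavily over water, so water could flatter this paste. I don't know that hoverflies behave likewise, so some cages will get agar versus water to find out. The rest will get paste directly opposite agar, with sides randomised. I'll try 25 µl dabs of 1.5% agar in water alone, first checking that they last three hours. I'll compare landings and contact time within cages, keeping the pairings apart. Only an advantage over agar will persuade me that the ingredients matter.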